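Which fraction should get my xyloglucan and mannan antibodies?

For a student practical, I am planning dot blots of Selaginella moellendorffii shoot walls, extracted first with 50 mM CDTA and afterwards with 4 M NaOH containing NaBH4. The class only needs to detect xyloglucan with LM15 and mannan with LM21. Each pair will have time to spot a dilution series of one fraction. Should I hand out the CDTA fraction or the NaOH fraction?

The customary choice, NaOH, works here. Assigning antibodies to a single fraction causes trouble in spikemoss when the target is pectin, because homogalacturonan, galactan and arabinan signals can turn up mostly in alkali and be missed in CDTA. Untested plants also need both fractions checked, even for hemicelluloses.

Both of your targets are hemicelluloses, though, and your species is S. moellendorffii, where the NaOH fraction is known to give almost all the hemicellulose signal. The CDTA fraction would add very little. Give the class the NaOH fraction for both antibodies.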